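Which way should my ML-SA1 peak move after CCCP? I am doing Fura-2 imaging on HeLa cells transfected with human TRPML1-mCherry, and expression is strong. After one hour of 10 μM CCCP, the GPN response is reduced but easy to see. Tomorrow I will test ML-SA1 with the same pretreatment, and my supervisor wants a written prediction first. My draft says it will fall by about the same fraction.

I would predict a rise. A proportional fall requires the channels to behave identically in both groups, but CCCP causes oxidative stress, and oxidants hold TRPML1 in a more active state.

Think of release rate as proportional to channel number × open probability × driving force. An hour of extra opening costs some stored calcium, which fits your GPN traces. Yet the gain in open probability can more than repay that loss when ML-SA1 arrives. Strong expression does not mean that the store alone sets the peak.

Use sister coverslips, one per probe, in calcium-free saline containing 1 mM EGTA. Keep ML-SA1 below saturation so that an increase can show. Then calculate CCCP divided by vehicle for each baseline-subtracted peak.

If GPN falls and ML-SA1 rises, that suggests tonic activation with leak. If both fall, depletion is likely, although it may hide sensitization. If only ML-SA1 falls, suspect inhibited or fewer channels.

Leave the size of the rise open until you measure it. GPN can also mobilize ER calcium, so confirm the mechanism by patching endolysosomes.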